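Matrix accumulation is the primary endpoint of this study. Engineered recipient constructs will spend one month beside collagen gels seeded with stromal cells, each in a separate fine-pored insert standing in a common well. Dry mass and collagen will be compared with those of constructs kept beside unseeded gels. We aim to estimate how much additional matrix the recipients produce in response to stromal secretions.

Matrix will be credited to recipients only after separation is verified. Stromal cells may colonize the adjacent insert within about three weeks, and bulk assays cannot tell who made the collagen. Evidence is limited and laboratories disagree, so we will check our own wells.

The central requirement is a genotype difference between source and recipient, chosen before seeding. Each recipient, with its surface retained, will be tested for the source genotype against source-only and unexposed controls.

We will also pair seeded gels with empty inserts, although clean blanks cannot clear occupied ones. Weekly inspection of floors, walls and constructs will date any arrival relative to growth. Final imaging will precede rinsing, followed by nuclear staining of floors and both membrane surfaces.

We will report the share of wells affected and estimate matrix gain with and without them. If cells cross, we will try hanging inserts and retest. Filtered conditioned medium will test the soluble explanation, although failure would not refute it. Unverified results will carry the statement that contact was not excluded.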